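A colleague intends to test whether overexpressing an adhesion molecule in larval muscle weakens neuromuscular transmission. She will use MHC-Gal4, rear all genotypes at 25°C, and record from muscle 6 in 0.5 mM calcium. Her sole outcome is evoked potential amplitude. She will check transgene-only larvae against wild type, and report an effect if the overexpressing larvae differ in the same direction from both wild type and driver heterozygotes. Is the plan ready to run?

The point to examine is her rule that the result must differ from both controls. That rule causes trouble when the outcome is quantal content. Driver larvae reared at 25°C have minis about a quarter smaller than wild type and quantal content about a third higher, and the gap is wider at 30°C. The controls then provide two different baselines, and a junction with a real defect can match the wild-type value and be dismissed.

Her outcome, however, is evoked amplitude, which stays nearly normal in driver larvae. Both controls give essentially the same baseline for it, so a real weakening should show against each. Her rearing temperature also calls for no cooler retest.

She should average the evoked responses for each cell, compare the overexpressing group with each control, and report the size of both differences. That will answer whether transmission is weaker, which is all she is asking. The rule is sound for this measurement, and she should run the experiment as planned.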